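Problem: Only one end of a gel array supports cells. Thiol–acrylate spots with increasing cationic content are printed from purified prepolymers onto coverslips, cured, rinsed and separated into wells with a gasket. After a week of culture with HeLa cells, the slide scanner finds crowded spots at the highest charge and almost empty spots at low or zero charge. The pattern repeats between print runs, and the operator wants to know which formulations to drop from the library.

Most people first repurify the prepolymers or print more of the cationic formulations. Neither step cleans the cured spots. Unbound polymer or solvent probably remains after rinsing and hinders attachment, while strong charge compensates. Even a tenfold gap can disappear once finished gels are purified, so drop nothing until you have done the following.

1. Print complete arrays, including neutral spots, for three treatments: rinsing alone, rinsing plus ethanol, and dialysis plus ethanol. Use separate coverslips, and stagger printing so that all are seeded together.
2. Dialyze the third set in a large excess of water for several days, changing it daily. The minimum time is unknown, so extend it until neutral counts stop rising.
3. Give both ethanol sets one hour in 70% ethanol. The undialyzed set reveals whether disinfection alone helps.
4. Wash every array three times in sterile PBS, then equilibrate in medium for one hour at 37°C.
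5. Seed alongside tissue culture plastic. Scan after a few hours for attachment, then on days 3 and 7 for live density, spread area and circularity (4π × area/perimeter²).
6. Divide cationic by neutral density within each treatment. Test the charge-by-purification interaction by two-way ANOVA, using independent cultures as replicates.
7. Recheck stiffness and swelling in PBS, because ester crosslinks can hydrolyze.

If neutral spots fill in and the ratio approaches one, these cells do not require a cationic network. Inspect weakly charged spots closely, since their cells may stay rounded after numbers recover. A faint dead-cell signal does not show that spots are clean, because unattached cells wash off before scanning.

Evidence for this remedy is narrow, and no responsible residue has been identified. Let the comparison decide for your arrays, and until then apply the ranking only to spots as prepared.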